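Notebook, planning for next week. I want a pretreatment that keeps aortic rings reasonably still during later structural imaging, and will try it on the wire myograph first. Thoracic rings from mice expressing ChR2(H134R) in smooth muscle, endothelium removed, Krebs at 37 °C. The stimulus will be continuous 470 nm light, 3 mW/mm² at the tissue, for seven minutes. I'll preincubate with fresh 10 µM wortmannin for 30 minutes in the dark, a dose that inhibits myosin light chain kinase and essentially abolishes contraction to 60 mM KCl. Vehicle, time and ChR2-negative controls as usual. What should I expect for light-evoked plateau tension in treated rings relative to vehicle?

The KCl result is a good guide only if light reaches the contractile machinery by the same route. ChR2 passes cations and depolarises the smooth muscle, opening L-type calcium channels, after which calcium and calmodulin activate myosin light chain kinase. That is essentially how high potassium works. A little calcium enters through ChR2 itself, but it still needs the same kinase, so it offers no way around the block.

Could the inhibitor disappear during the experiment? Seven minutes at 3 mW/mm² delivers about 1.3 J/mm², which would concern me with blebbistatin, because blue light inactivates it. Wortmannin absorbs mainly in the ultraviolet and should be largely indifferent to 470 nm. It does decay in aqueous solution, but mine will be fresh, and Krebs has no amino acids or serum to consume it. More importantly, after thirty minutes the kinase is irreversibly inhibited. Losing free drug from the bath would not restore activity, and the cells cannot replace much enzyme within minutes.

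A long stimulus could also recruit Rho kinase, which sustains force by restraining myosin phosphatase. However, sustained KCl depolarisation recruits that pathway too, and this dose essentially abolishes that contraction. I am adding no receptor agonist to drive stronger calcium sensitisation, so I see little reason for a substantial resistant component to emerge under light.

That leaves the direct effects of illumination. Warming should be slight for a thin ring immersed in a temperature-controlled bath. Blue light can relax vessels even without endothelium, which, together with partial ChR2 desensitisation, might make the vehicle plateau sag. Neither would generate force in treated rings, and the ChR2-negative controls will show any response to light alone.

I expect wortmannin to nearly abolish the light-evoked plateau, leaving roughly a tenth or less of the vehicle response above baseline, with no meaningful recovery across the seven minutes. Passive tension will remain. I'm confident about strong suppression, less so about the exact residual, and will run the protocol unchanged next week.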